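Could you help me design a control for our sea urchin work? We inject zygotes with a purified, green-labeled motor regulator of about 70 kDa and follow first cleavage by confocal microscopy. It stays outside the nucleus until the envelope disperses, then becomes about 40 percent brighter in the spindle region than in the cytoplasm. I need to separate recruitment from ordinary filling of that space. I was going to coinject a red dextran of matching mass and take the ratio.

Test the reference's chemistry before matching its size. In C. elegans embryos, dextrans of different sizes gather in the spindle region, while polyethylene glycol (PEG) does not. The evidence is narrow and may not carry over to urchins, but a reference that gained 40 percent would cancel your entire signal.

1. Start with nonreactive rhodamine-PEG. A reasonable guess is 20–40 kDa, because PEG is bulkier than folded protein. Confirm that intact nuclei exclude it.
2. Image PEG, dextran and free GFP in separate zygotes. Look for a tracer whose spindle-to-cytoplasm ratio settles near one and agrees with GFP's final level. If PEG clearly exceeds that level, change the dye or polymer.
3. Coinject your regulator with the tracer that passes. Align movies by tracer entry and mask the centrosomes.
4. Calculate N = spindle intensity/concurrent cytoplasmic intensity for each channel. After the tracer plateaus, calculate E = N_regulator/N_tracer.
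5. Present N beside E, since this correction is not a validated assay, and investigate any large gap.

An E above one supports enrichment, but specific recruitment needs further evidence.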